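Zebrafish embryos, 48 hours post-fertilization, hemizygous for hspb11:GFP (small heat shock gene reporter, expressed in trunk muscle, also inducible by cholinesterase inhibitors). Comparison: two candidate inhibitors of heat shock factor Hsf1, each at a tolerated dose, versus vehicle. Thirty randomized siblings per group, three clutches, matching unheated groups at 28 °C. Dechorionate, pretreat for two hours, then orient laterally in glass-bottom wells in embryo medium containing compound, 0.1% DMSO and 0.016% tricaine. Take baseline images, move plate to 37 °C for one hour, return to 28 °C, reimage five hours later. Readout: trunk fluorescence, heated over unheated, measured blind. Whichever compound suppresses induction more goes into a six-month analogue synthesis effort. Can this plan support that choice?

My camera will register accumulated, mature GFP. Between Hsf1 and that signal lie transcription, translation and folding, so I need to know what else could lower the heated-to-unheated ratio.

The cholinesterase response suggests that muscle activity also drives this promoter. Yet the embryos sit in tricaine throughout heating, precisely to stop that activity. So I need to know whether warmth reaches this promoter directly or by making the embryos move more. If it works through movement, even the vehicle group will have a ratio near one, and neither compound will have anything to suppress. Giving every well the same anaesthetic would not help.

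The design alone can't tell me which route dominates. There is experimental evidence, though limited, that tricaine during an hour at 37 °C abolishes the induction, apparently because the response depends on heat-provoked muscle activity. That doesn't exclude a role for Hsf1, but it means I would be ranking noise. A quick vehicle-only trial, heated and unheated, with and without tricaine, would reveal this within a day.

The plan therefore cannot support the choice. I would drop the anaesthetized baseline, leave the embryos free to move during pretreatment and heating, and immobilize them only for the final images, using unheated siblings as the reference. Because a compound that merely quiets muscle could then look like an inhibitor, the stronger suppressor goes into synthesis only if it also reduces heat-induced RNA from a direct Hsf1 target such as hsp70.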